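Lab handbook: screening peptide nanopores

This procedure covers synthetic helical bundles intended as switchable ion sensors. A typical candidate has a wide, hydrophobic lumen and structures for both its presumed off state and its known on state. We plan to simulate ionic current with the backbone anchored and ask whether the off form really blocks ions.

Anchoring makes the presumed closed Aplysia BK pore conduct in CHARMM36m by preventing compaction and drying. For peptide bundles, this is only a possibility.

1. After restrained equilibration, run a few 200 ns replicas anchored and released, to expose any difference.
2. Release the on form as a control. If it dries, investigate lipids or collapse.
3. If nothing dries, measure current unanchored and watch water, because drying can be missed.
4. If only the released off form compacts and dries, intact and lipid-free, anchoring matters. Report currents for both its conformations.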